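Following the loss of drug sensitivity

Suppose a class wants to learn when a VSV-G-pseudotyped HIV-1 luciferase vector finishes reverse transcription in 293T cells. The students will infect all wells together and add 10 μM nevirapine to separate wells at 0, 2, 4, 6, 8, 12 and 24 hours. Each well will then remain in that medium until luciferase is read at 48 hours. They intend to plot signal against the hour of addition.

Nevirapine timing needs extra care when synthesis must restart. After 4 hours at 10 μM, this vector's cDNA synthesis in 293T cells remains suppressed despite a medium exchange, so such designs require a qPCR check of recovery. Here the drug stays until the reading, and nothing depends on a restart.

The standard analysis therefore applies. Subtract background, divide each signal by the drug-free control, and plot against addition time. Report the curve's midpoint as the time by which half of the successful infections have passed the nevirapine-sensitive step.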